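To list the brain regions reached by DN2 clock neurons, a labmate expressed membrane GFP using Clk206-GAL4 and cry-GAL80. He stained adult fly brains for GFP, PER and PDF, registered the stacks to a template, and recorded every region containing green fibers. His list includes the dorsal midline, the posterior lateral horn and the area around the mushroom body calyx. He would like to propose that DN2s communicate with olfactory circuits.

Most people would do as he did, crossing off the CRY-positive cells and calling the rest DN2. However, GAL80 can fail in entire groups. This genotype leaves s-LNvs and DN1as labeled, and the lateral horn and calyx branches match DN1a anatomy.

He should restore every Clk206 cell type to his candidate list, removing one only when counterstained brains show it lacks GFP. Next he should identify each brain's green somata by position and PER. CRY absence is a poor criterion, since one DN2 can be weakly positive.

The neighbors get traced first. PDF-positive fibers rising from the accessory medulla belong to s-LNvs. DN1as have anterior dorsal somata, the branches just mentioned, and a descending fiber that is not always visible. What remains is provisionally DN2, typically a midline branch and a forward branch toward the anterior optic tubercle. Inseparable stretches stay unassigned.

He should then confirm the branches and their endings with an independent, narrower driver, checking its somata too. His present images do not establish the olfactory link.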